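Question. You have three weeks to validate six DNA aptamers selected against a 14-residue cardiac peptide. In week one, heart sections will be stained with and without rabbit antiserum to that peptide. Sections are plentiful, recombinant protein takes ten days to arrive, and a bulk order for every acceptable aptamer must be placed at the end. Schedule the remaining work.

Model answer. The timetable rests on a test whose two outcomes are unequally informative. Successful competition suggests a shared site, whereas failed competition can mean either another molecule or another site on the same one. This antiserum may cover only half of the peptide, so a shortlist closed after week one could omit specific aptamers.

Because unblocked does not necessarily mean off-target, I would order the protein on day one and reserve time for those candidates. In week two, I would measure their binding at 1 µM to bead-captured antibodies, preloaded with or without 3 µM peptide and washed. Enrichment by qPCR, absent for a blocked aptamer, would support separate epitopes. In week three, I would compete 250 nM aptamer on sections with a 50-fold molar excess of protein, alongside an unrelated aptamer, and blot a pull-down from heart homogenate. Candidates passing all three tests would join the order.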